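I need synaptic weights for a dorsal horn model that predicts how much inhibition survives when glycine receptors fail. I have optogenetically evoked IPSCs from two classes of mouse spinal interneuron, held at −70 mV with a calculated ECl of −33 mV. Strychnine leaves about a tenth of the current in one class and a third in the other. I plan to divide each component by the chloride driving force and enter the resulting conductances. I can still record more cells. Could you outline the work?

Measure the conductances directly before building the model. Your conversion assumes that both currents reverse at ECl, but they can reverse 10–15 mV apart and up to roughly 30 mV more negative. If GABA had 5 mV of driving force and glycine 20 mV, you would underestimate their conductance ratio fourfold. Because the error can differ between classes, it could create or conceal a difference in vulnerability.

1. Patch both classes with caesium and QX-314. Apply 800 ms steps from −105 to +15 mV in randomized 10 mV increments, flashing at about 600 ms. Collect four repeats, with trials 10 seconds apart.
2. Repeat in strychnine in the same cell, then add gabazine to confirm that nothing remains.
3. Fit a cubic to the surrounding baseline, omitting the roughly 100 ms response, and subtract it.
4. Average over a constant interval, such as 4–20 ms after flash onset.
5. Calculate V = command − junction potential − total current × uncompensated series resistance.
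6. Fit splines to current against V. Use the strychnine curve for GABA-A, and subtract it from control at matching corrected voltages for glycine.
7. Record each zero crossing and each slope at −60 mV. The slopes are your weights, and g_GABA/(g_GABA + g_gly) estimates the conductance share surviving glycine receptor loss.

Not every laboratory finds separated reversals, so inspect yours. If they agree, your existing current ratios stand. Also compare your slope ratio with the current ratio at +10 to +40 mV, where unequal driving forces should inflate the latter by only about a quarter or less.

Match the modelled stimulus and window to your recordings, since longer flashes favour GABA. Allow for somatic measurements underestimating distal synapses, and do not read weights from the IPSP fraction surviving strychnine, because voltages sum nonlinearly.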